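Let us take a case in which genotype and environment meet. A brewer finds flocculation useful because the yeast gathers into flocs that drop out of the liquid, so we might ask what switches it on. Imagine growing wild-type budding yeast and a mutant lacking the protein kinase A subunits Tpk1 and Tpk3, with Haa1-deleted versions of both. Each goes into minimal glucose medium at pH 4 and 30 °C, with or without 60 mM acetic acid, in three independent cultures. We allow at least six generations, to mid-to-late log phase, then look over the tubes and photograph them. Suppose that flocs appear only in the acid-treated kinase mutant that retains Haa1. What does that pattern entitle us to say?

We can say that, under these conditions, visible flocculation needs three things together: acetic acid, the loss of Tpk1 and Tpk3, and Haa1. Each requirement rests on its own comparison. The untreated kinase mutant shows that the mutation alone is insufficient, the treated wild type shows that acid alone is insufficient, and deleting Haa1 abolishes the response even when both are present.

We might wonder whether the untreated mutant contains clusters too small to see. It could, but our question concerns flocs of the kind a brewer would notice, and inspection by eye detects those well. Every tube is judged in the same way, and a few microscopic clusters would leave intact the finding that acid is needed to produce large aggregates.

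Since Haa1 is a transcription factor that responds to acetic acid, we can reasonably propose that it promotes flocculation during acid stress, while Tpk1 and Tpk3, singly or together, normally restrain that outcome. We have thus identified a genotype whose tendency to flocculate is revealed by its environment.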